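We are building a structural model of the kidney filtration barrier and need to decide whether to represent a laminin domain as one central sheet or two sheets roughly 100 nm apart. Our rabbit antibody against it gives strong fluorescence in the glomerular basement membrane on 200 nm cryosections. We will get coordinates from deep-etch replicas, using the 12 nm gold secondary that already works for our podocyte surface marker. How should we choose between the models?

Your gold has been validated on an exposed surface, whereas laminin lies inside cross-linked matrix. There, the same conjugate may deliver too few particles to distinguish either model, however strong the fluorescence.

Generate the coordinates by following the primary with unconjugated goat anti-rabbit IgG and then anti-goat gold. This bridge may make buried primaries easier to detect, and its extra 10–15 nm is small beside your proposed spacing. Its benefit needs confirming for laminin, so check against two-layer and no-primary sections. Then compare one-peak and two-peak fits to particle positions across the membrane.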